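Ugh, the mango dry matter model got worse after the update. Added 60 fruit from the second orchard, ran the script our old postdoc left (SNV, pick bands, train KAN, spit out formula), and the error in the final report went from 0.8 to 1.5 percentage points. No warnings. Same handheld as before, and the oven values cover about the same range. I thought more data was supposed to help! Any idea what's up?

My first suspect is the formula step. If the script uses pykan, the same network and seed can give a good formula on one run and a useless one on the next, apparently because conversion amplifies tiny numerical differences. The final report alone can't separate that from an orchard effect, though.

Save the old results and formula, since rerunning may not recover it. Then print the error for both the network and the formula on the same held-out fruit, separately for each orchard. Read the results this way:

1. If the network is near 0.8 and the formula near 1.5, the conversion failed. Prune less, pass the whole calibration set through just before converting, restrict it to simple functions and refit the constants afterwards. Try five to ten seeds, repeating a few about six times each. Save every formula and choose by error and agreement with its network on validation fruit, leaving the test set untouched. If it stays erratic, train with Chebyshev or power edge functions, so the network is already a formula.

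2. If both are poor mainly on the new fruit, you probably have an orchard or session difference. Cultivar, skin, ripeness and fruit temperature can all shift spectra at the same dry matter. Colour a PCA plot by orchard, represent both in training and testing, and try a Savitzky-Golay second derivative. If the old formula also misses these fruit, part of the rise is simply a harder test.

3. If both are now worse on the original fruit too, check whether the selected bands changed. Force the old bands and retrain. If that restores performance, keep them, or use bands that recur across resampled runs.

4. If the new fruit show a few huge misses or no relationship with the oven values, check that IDs and rows still match. A constant offset could also mean different drying or tissue sampling, even with a similar overall range.

It's also worth running the script on just the original data. If it doesn't return roughly 0.8 over several seeds and repeats of the same seed, that figure was lucky or depended on hand tuning.

As a fallback, fit PLS to the combined set, keeping all scans of each fruit in the same fold. It usually handles mango dry matter well. Meanwhile, keep using the old formula for the first orchard.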